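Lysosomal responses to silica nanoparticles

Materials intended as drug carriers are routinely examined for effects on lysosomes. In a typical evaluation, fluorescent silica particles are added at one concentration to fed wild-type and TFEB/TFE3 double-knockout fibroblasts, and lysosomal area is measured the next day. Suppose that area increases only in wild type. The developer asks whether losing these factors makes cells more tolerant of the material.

Tolerance can be judged only between cells holding similar amounts of silica. Fibroblasts without TFEB and TFE3 may internalize less even when nutrients are plentiful: dextran accumulation can fall, and liposomes can fail to raise their cholesterol detectably. Unchanged lysosomes may therefore have received few particles. The evidence is inconsistent between laboratories and may not extend to silica, so check directly.

Start with a concentration series sampled early and late, extended upward for the knockout, with vehicle and viability controls. Wash, measure particle fluorescence per milligram of protein, and subtract the vehicle value. Use confocal imaging to establish that the signal lies in lysosomes. A short dextran pulse is a useful companion, but albumin uptake and receptor abundance cannot replace measuring the particles.

Then assign each line concentrations that yield matching contents, and confirm those contents in the final experiment. Within their overlap, fit area = genotype + load + genotype × load. A lower knockout curve supports tolerance after uptake, while a common curve suggests poorer delivery. If contents never overlap, try loading cells before acutely depleting the factors.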